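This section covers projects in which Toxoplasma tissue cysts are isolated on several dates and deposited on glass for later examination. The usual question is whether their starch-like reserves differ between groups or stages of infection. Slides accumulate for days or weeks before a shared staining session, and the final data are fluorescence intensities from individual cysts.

1. **Fix for 30 minutes in 4% paraformaldehyde in phosphate-buffered saline (PBS), then refrigerate in PBS at 4 °C.** This gives strong periodic acid–Schiff fluorescence. Using methanol at −20 °C for both purposes preserves trends but lowers brightness, so reserves are underestimated.
2. **Leave waiting slides in buffer.** Amylopectin, unlike soluble glycogen, needs no alcohol to keep it from dissolving. Evidence against methanol is qualitative, and its use after paraformaldehyde remains untested.
3. **Compare short and long storage on one divided sample.** The safe duration is unknown, and aging could imitate biology.
4. **Time the stain exactly so that slides are comparable.** Give three tap-water washes, 5 minutes in 0.5% periodic acid, 10 minutes in 1:10 Schiff reagent in darkness, and ten more washes.
5. **Include a slide predigested with amyloglucosidase.** Losing most of the signal relative to buffer alone confirms specificity.
6. **Hold exposure and thresholds constant, and never merge intensities from different fixatives.** Otherwise, handling differences will be read as differences in amylopectin.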